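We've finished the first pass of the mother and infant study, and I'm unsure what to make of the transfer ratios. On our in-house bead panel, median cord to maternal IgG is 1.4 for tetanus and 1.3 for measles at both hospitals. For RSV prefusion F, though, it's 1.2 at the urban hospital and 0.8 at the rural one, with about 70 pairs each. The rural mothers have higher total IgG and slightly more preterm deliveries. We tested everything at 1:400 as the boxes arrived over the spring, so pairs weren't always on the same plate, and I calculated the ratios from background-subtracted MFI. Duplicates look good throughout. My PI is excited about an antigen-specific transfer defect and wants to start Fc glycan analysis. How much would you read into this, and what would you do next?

I'd treat it as a lead and hold off on the glycans. MFI ratios aren't antibody ratios unless the response is proportional, and testing boxes on arrival may have confounded hospital with run. Good duplicates exclude neither problem.

- Assay effects come first. Prefusion F can lose its conformation as beads age at 4°C, so its signal may drift up or down while tetanus and measles stay stable. RSV antibody levels are also often high enough to saturate at 1:400, although that alone would push ratios towards 1 rather than reverse them.
- RSV season comes next. A recent infection could raise maternal levels before the cord catches up, so check delivery and maternal sampling dates.
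- High total IgG and prematurity both reduce transfer, although the matching tetanus and measles ratios make them less convincing as the whole explanation.

First plot RSV ratios by run date, bead lot and whether the pair shared a plate. Then rerun 20 randomly chosen pairs per hospital, with partners adjacent and hospitals mixed on each plate. Use one fresh bead lot, checked with a prefusion-specific antibody such as D25. Try 1:400, 1:4,000 and 1:40,000, and calculate ratios from concentrations interpolated on a reference serum curve. If the reruns will span weeks, freeze single-use bead aliquots at −80°C straight after coupling to limit drift, checking that D25 binding and the reference curves survive a thaw.

If the gap disappears, the first pass was probably misleading. Either way, rerun the rest like this before reporting ratios. If it persists, model log cord concentration against hospital, maternal RSV IgG, total IgG, gestation and delivery date. A hospital effect surviving that would justify IgG subclass and antigen-specific Fc glycan work.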